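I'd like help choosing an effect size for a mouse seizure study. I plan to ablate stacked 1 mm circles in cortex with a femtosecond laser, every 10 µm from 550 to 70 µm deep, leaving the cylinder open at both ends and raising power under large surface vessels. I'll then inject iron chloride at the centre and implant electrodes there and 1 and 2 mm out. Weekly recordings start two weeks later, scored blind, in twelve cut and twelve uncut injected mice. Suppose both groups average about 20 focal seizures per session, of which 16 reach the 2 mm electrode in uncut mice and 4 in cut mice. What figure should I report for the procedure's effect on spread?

I'll follow a seizure from its origin to the tally. It starts at the iron deposit, registers on the central electrode, and then either stays local or travels outward. Both groups produce about 20 per session, so the denominators match. In uncut mice 16 arrive at 2 mm and 4 are left behind, while in cut mice 4 arrive and 16 are left behind.

At the source, I wonder whether the laser could sever enough vessels to leave the enclosed cortex short of blood, so that it simply seizes less. To explain a fourfold drop in arrivals, that would need to suppress the focus substantially, yet its seizure rate is unchanged. The cuts also begin below the surface vessels and run roughly parallel to the penetrating ones, so most of the supply should survive. Subtler vascular effects remain possible, but they would bear on how the procedure works and would still count as part of its effect.

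On the way out, seizures could escape beneath the cylinder, over its top or through gaps under large vessels. Those escapes are already included in the four that arrive, so I see nothing to correct.

I would report a 75% relative reduction in the proportion of focal seizures reaching 2 mm, from 80% to 20%. That is a risk ratio of 0.25 and an absolute drop of 60 percentage points, with the confidence interval calculated across mice. Quoting 80% blocked would overstate the effect, because 20% fail to spread even without cuts.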